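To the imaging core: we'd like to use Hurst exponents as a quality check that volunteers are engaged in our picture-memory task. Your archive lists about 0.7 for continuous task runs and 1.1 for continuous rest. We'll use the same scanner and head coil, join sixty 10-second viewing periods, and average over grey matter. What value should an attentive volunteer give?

You would be applying benchmarks from continuous recordings to a composite of excerpts. Reference values travel with their processing, particularly when the quantity depends on how successive samples relate.

For BOLD, joining brief task periods generally raises the exponent, while segmenting rest lowers it slightly. The reason is uncertain, although the shorter fitting range may contribute. Expect roughly 0.9 to 1.0, subject to your timing. Against our archive, attentive volunteers would look nearly at rest, and you could discard good scans.

Spliced viewing data need a spliced reference, and even then the grey-matter averages will probably be close. Collect rest from each volunteer, cut it into 10-second pieces, and shuffle and join sixty. Fit both series over the same straight, small-scale range. Then compare them region by region, especially in visual cortex, and confirm that any difference tracks task accuracy before using it to exclude anyone.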